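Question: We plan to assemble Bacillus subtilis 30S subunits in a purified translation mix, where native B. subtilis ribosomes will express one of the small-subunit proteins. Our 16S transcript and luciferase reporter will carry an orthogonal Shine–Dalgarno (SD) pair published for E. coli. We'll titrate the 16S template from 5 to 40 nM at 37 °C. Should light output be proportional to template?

Best answer: You're carrying a claim of exclusivity into a setting where it wasn't established. Selectivity depends on the competitor and the conditions, and when it slips, the competitor adds output that doesn't follow your intended dose.

If your native ribosomes read the luciferase message, expect a raised baseline with a modest assembly signal on top. Since extra template also competes for resources, the curve could be flat or even fall, and you might abandon a working assembly reaction.

For Bacillus that's a suspicion. Even in E. coli PURE the record is mixed, spanning no measurable leak to around 10% of normal expression. Settle it before titrating: leave out the 16S template and divide the orthogonal reporter's light by that of a normal-SD reporter.

If there's appreciable leak, one candidate is to complement both a standard strong SD and your native anti-SD. The reporter then resembles the native anti-SD and should pair poorly with it. In E. coli PURE that can give background levels, about 2%, but don't assume the figure transfers. Your new subunits are free to read other messages, so judge each pair on just two things: how little light native subunits produce, and how many times more the matched subunits produce.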